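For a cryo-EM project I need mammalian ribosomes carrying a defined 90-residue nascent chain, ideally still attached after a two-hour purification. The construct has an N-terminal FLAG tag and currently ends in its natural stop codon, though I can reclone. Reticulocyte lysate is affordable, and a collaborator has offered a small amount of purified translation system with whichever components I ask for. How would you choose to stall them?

I'd use reticulocyte lysate with an mRNA truncated after codon 90, with no stop codon. Ribosomes stall at the end holding peptidyl-tRNA in the P site, and lysate is cheap to scale. Make the template by PCR, so no recloning is needed. If the last residue is negotiable, choose valine, whose tRNA linkage is particularly stable.

Translate 1 to 2 ml for 20 to 25 minutes at 32 °C, since longer incubations give rescue factors more time to split the ribosomes. Chill, bind to anti-FLAG resin, wash, elute with FLAG peptide, and pellet if you need to concentrate. The tag should be well clear of the tunnel. Work at 4 °C in HEPES at pH 7.4 or slightly below, with 100 mM potassium acetate and 5 mM magnesium acetate, avoiding Tris and alkaline pH.

Pilot the full two hours at small scale, then blot for FLAG from a neutral Bis-Tris gel. Attached chain runs about 20 kDa higher and collapses with RNase.

If you want the natural stop codon or a termination complex, add excess inactive eRF1 (the AAQ mutant) to the lysate instead, accepting that it will occupy the A site. Keep the purified system, requested without release or rescue factors, as your fallback if splitting or unwanted binding partners spoil the lysate preparation. Use the truncated mRNA there too, because without release factors ribosomes may eventually read through a stop codon and extend the chain. This varies between systems, so if you keep the stop, incubate briefly and check for a single band of the right size after RNase.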